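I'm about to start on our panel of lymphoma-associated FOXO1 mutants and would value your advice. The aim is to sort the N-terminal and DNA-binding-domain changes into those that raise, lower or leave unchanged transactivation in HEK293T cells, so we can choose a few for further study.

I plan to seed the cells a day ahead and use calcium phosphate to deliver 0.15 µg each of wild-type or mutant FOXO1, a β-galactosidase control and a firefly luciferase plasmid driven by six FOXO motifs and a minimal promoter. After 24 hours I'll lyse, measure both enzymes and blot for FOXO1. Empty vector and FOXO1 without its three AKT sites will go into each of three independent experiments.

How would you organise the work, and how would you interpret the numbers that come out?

Luciferase here reflects how much FOXO1 reaches the nucleus, binds its motifs and activates transcription. Endogenous FOXO proteins and basal promoter activity also contribute, so a completely inactive mutant should read near empty vector, which measures both.

Unequal expression could imitate a change in activity. Twofold differences in abundance are plausible, but the blot will reveal them, provided the antibody recognises an unaffected region. A C-terminal epitope is best, since start-codon mutations can yield shorter proteins.

Six tandem motifs might also exaggerate or compress differences relative to natural promoters. To spoil the sorting, however, the reporter would have to misdirect many calls. Altered DNA affinity and escape from AKT-driven export should generally act in the same direction on both kinds of promoter. Promoter-specific effects are therefore a matter for follow-up.

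The plan is sound. Each experiment should include wild type and both controls alongside the mutants, using one transfection buffer batch and consistent serum-containing medium. With both enzyme assays in their linear ranges, luciferase is divided by β-galactosidase and expressed relative to that experiment's wild type. Wild type should exceed empty vector, and the AKT-site mutant should exceed wild type, demonstrating room to detect gains.

Consistent increases or decreases at comparable protein levels indicate raised or lowered transactivation, while changes that track the blot suggest altered abundance. Values near wild type mean unchanged under these conditions. DNA-binding-domain changes will most likely give losses, and N-terminal changes disrupting Thr24 regulation may give gains. The clearest examples should go forward.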